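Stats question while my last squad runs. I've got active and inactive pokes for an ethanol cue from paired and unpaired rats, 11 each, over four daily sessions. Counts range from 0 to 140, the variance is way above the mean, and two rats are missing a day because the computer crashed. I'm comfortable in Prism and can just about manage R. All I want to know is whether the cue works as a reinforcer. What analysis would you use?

Use a negative binomial mixed model in R. It handles the overdispersed counts, the zeros and the repeated measures, and it keeps both rats with a missing day. A computer crash is unrelated to their behaviour, so just leave those rows out rather than entering zeros.

Arrange the data with one row per rat, session and hole, give every rat a unique ID, and make everything except the count a factor. With the glmmTMB package loaded, fit:

`m <- glmmTMB(pokes ~ group * hole * session + (1 | rat) + (1 | rat:hole) + (1 | rat:session), family = nbinom2, data = d)`

The group by hole interaction, averaged over sessions, answers your question, because it tests whether paired rats favour the active hole more than unpaired rats do. A preference in the paired group alone is not enough, since rats will also poke for a neutral stimulus. The rat:hole term allows each animal its own preference, so four sessions are not treated as independent evidence. If the model won't converge, drop rat:session first.

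Then load emmeans and run:

`e <- emmeans(m, ~ hole * group)`

`summary(contrast(e, interaction = "pairwise"), type = "response", infer = TRUE)`

With active and paired as the first factor levels, this gives the paired group's active to inactive ratio divided by the unpaired group's. A value above 1, with a confidence interval excluding 1, supports conditioned reinforcement, provided it reflects more active pokes rather than just fewer inactive ones. Check the residuals with DHARMa, and plot individual rats by session to see whether the effect emerges late, fades or rests on one heavy responder.

With ethanol cues, preference may appear only in some later sessions, which dilutes the average. This may not hold in every setup, so check the three-way interaction with `joint_tests(m)`. For planned daily contrasts, use `~ hole * group | session` and add `by = NULL, adjust = "holm"` to the summary call.

If you would rather stay in Prism, average each rat's active and inactive pokes over its available days, calculate log((active + 1)/(inactive + 1)), and compare the groups with Welch's t test. That is perfectly defensible, though it can lose some power. Choose your primary analysis now, before the last squad finishes.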